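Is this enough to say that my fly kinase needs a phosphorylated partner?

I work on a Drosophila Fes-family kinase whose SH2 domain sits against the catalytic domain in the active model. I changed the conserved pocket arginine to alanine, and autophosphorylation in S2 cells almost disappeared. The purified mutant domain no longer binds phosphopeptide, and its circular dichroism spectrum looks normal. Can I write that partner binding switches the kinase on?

Best answer: Not yet. That substitution can preserve the fold while disturbing the surface that activates the kinase, which circular dichroism would miss. Record ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled SH2 domains, wild type and mutant, under identical conditions without peptide. Map peaks that move or vanish onto your active model. Changes restricted to the pocket support your interpretation. Changes reaching the kinase-facing surface leave two possible causes, although they do not prove a weaker contact. In that case, claim only that an intact pocket is needed, and test whether peptide stimulates purified wild-type kinase.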